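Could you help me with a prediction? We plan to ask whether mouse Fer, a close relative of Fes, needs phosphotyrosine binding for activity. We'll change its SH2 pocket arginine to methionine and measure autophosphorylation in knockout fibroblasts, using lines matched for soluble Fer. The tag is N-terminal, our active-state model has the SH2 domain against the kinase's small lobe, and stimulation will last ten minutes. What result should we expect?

Most people would worry that the mutant will be scarcer than wild type, but your matched lines take care of that.

I would look instead at the fact that the part you're altering has two contacts to maintain. When functions share a structure, damage aimed at one often reaches the other, and the intended target gets all the blame. In influenza polymerase, one mutation that stops the binding of RNA caps also loosens its association with a host enzyme. The complex assembles normally but moves faster in the nucleus, probably partly because of that second loss.

Your SH2 domain both holds a ligand and, on your model, supports the kinase. So autophosphorylation may well fall, but it could fall even if Fer has no need of ligand. In Fes, this substitution leaves the domain folded yet perturbs its kinase-activating surface with no ligand present. That is one substitution in one kinase, so for Fer it is only a suspicion.

To check, make both versions of the SH2 domain with ¹⁵N labelling, and record ligand-free ¹H-¹⁵N HSQC spectra at identical pH, salt, temperature and concentration. Assign the backbone with ¹³C/¹⁵N-labelled protein if necessary. Flag peaks that vanish or move about two standard deviations beyond background, and locate those residues on your model. Changes confined to the pocket support a selective binding defect. If they extend to the kinase contact, screen other substitutions before attributing any drop to lost binding.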